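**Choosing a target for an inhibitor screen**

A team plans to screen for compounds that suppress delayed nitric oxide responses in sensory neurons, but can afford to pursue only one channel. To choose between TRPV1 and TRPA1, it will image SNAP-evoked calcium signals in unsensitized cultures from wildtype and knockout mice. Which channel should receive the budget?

Knockouts alone can point to the wrong target. TRPV1 deletion almost eliminates the delayed, TRPA1-mediated SNAP response, even though mustard oil still works. A briefly applied TRPV1 inhibitor leaves most of that response standing.

Before choosing, include wildtype cells given 1 µM BCTC, a TRPV1 blocker, three minutes before SNAP. Findings vary among laboratories and agonists, so compare amplitudes and responder counts with your own untreated and knockout cultures. If delayed responses withstand BCTC and disappear in TRPA1 knockouts, spend the budget on TRPA1.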